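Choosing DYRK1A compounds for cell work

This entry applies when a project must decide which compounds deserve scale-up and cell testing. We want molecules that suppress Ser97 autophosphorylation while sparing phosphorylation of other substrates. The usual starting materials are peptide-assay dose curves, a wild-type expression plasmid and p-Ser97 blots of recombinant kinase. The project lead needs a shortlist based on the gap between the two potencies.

1. Build Y319E or Y319D to mimic the tyrosine phosphorylation that Ser97 apparently needs first. Preserve Tyr321, where acidic substitutions cause aggregation.
2. Express in E. coli at 6 °C and purify cold, because Ser97 otherwise reacts during folding.
3. Confirm that ATP raises p-Ser97, since selectivity estimates require a working reaction. Wild type fails whether cold-expressed or phosphatase-stripped.
4. Titrate compounds and favour high ratios of peptide IC50 to Ser97 IC50, because peptide data alone hide selective hits.
5. Retest on wild type, dosing before translation, as the mutant probably models folding only partly.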